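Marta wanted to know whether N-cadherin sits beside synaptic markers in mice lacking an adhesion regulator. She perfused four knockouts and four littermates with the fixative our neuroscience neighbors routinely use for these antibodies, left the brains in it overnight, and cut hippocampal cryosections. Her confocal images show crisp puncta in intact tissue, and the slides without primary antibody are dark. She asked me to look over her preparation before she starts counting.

The usual approach is to borrow an established fixative, here glyoxal with acetic acid, and its flaw is that a recipe may not transfer between tissues. In mouse heart, even 0.8% acetic acid can cut N-cadherin signal-to-noise severalfold, and 9% glyoxal with 8% acid also shrinks the muscle. For heart, I would have asked her to start with plain 3% glyoxal in PBS.

Marta's sections are hippocampus, however. Acidified glyoxal works well in brain, and she is using the recipe on the tissue it was developed for. Sharing an antibody target with cardiac work gives her no reason to change it.

My review is that she should go ahead. She should image both genotypes with identical settings, avoid saturated pixels, and code the files before analysis. For routine quality control, she can draw intensity profiles across puncta and divide the peaks by the neighboring valleys. She should then count N-cadherin puncta adjacent to the synaptic marker, using one distance rule throughout, and compare averages per mouse. Nothing needs to be fixed again.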